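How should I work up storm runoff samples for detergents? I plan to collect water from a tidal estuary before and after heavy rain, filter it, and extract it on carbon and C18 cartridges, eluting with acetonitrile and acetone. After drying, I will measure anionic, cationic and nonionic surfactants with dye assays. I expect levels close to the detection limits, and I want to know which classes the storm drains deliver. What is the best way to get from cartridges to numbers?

**Best answer:** Give each cartridge's eluate its own vial. Dry the two separately, redissolve each in about 4 mL of water, and run all three assays on both. Then add the two blank-corrected amounts for each class.

Combining the eluates before drying would halve your assays, but in at least one estuarine water it lowers the readings for all three classes and sometimes makes cationics undetectable. If your estuary behaves that way, you could miss a class that the drains really deliver. Plan on two vials and six assays for every storm sample.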